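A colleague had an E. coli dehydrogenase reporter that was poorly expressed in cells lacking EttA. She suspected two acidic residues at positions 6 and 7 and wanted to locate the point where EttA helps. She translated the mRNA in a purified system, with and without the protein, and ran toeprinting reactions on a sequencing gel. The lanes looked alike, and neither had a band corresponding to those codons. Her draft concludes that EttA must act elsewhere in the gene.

The suspect residues are acidic and lie close to the start, where the nascent peptide can destabilise the ribosome. Toeprinting sees only ribosomes still on the mRNA, so if they fall off here, a real rescue site could give exactly these lanes.

She should add EttA-EQ2, which has glutamines in place of both catalytic glutamates. It binds ribosomes with an empty E site and cannot hydrolyse ATP to leave. Some are held at initiation, but enough can elongate to be caught at the motif.

The repeat needs buffer, active EttA and EttA-EQ2, each on the native template and on one with the pair changed to asparagine or glutamine. She should start at 5 µM protein, lowering the mutant if only a start band appears. Retapamulin lanes, ribosome-free controls and ladders will help place the P site, about 15–16 nucleotides upstream of each toeprint.

An internal EttA-EQ2 band counts only if neutralisation removes it. That pattern would suggest a captured unstable complex, without proving drop-off. The supporting evidence is limited, so she should confirm the site with reporter point mutations.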